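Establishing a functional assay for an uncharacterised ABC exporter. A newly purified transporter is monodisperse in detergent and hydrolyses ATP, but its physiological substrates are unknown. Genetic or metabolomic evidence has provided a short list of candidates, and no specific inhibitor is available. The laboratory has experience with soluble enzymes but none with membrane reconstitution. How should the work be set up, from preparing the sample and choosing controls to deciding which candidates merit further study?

The most practical route is to reconstitute the transporter into liposomes, rank candidates by their effect on ATPase activity, and confirm the best by direct transport. Detergent often distorts or masks substrate responses, and liposomes serve both assays.

A good starting lipid is E. coli polar extract with egg PC at 3:1 for a bacterial protein, or a PC-rich mixture with 10 to 20% cholesterol for a mammalian one. Extrude at 200 nm, destabilise with Triton X-100, and add protein at 1:50 to 1:100 by weight. Remove detergent with three or four additions of Bio-Beads, one overnight at 4 °C, then pellet the vesicles and check recovery by SDS-PAGE. Practising with a known transporter such as MsbA helps separate technical failures from true negatives.

Screen each candidate in triplicate at about eight concentrations, initially 0.1 to 300 µM and into the millimolar range for polar metabolites. A familiar NADH-coupled assay with 2 to 5 mM MgATP works well. Three sets of controls replace a specific inhibitor:

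- A Walker B glutamate-to-glutamine mutant, purified identically, reveals contaminating ATPases. Vanadate sensitivity is supportive but not specific.
- Empty liposomes with each candidate, followed by an ADP spike, reveal interference with detection.
- Matched solvent and related compounds unlikely to be substrates reveal nonspecific membrane effects.

Advance candidates that give a saturable response in two independent preparations and none with the mutant. Retain those with strong genetic support even if negative, because some substrates barely stimulate hydrolysis.

For the best two or three, measure uptake by rapid filtration or spin columns with radiolabel or LC-MS detection. External ATP reaches only transporters with their nucleotide-binding domains outside, and these pump into the vesicle. Convincing uptake increases with time and requires both ATP and active protein.

If liposomes prove difficult, nanodiscs suit the ATPase screen and inside-out membrane vesicles suit transport. Basal activity can be higher in nanodiscs, and a substrate that stimulates in liposomes may slow that faster cycle, so a saturable decrease also merits a transport test. Very hydrophobic candidates are often better tested by cellular efflux or resistance, comparing wild type with the mutant.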